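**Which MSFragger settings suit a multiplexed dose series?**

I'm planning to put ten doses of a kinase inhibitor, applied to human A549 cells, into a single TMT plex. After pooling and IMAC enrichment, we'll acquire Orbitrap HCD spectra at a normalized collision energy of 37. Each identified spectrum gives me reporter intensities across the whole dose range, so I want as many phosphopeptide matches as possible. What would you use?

**Best answer:** Go fully labile. Keep your TMT settings, remove phosphate as a variable modification, and enable labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Much of the phosphate detaches at your energy, and this gives about 30% more matches than the ordinary search. Adding variable phosphate back as insurance actually costs a few percent with TMT, although unique peptide counts barely differ. Summed offsets don't position multiple phosphates, so localize with a tool such as PTMProphet before fitting a dose curve to any site.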